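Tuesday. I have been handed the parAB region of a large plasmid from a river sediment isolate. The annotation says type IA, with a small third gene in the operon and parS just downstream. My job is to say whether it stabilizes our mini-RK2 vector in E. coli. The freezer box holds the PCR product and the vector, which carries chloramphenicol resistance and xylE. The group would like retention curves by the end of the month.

I could ligate it straight in, but I couldn't trust a negative. ParB may spread from parS and silence trfA or the marker. Terminators won't stop that, and a spacer is a gamble.

I'll put the promoter, all three genes and parS between two symmetric, high-affinity lac operators, with everything else outside. Above all, I need lacIq on the plasmid to keep those operators occupied. That could decide whether most cells keep the plasmid or most lose it. IPTG stays out of the medium.

First I must check that the empty vector disappears quickly, since mini-RK2 can be very stable. If it persists, I'll weaken the trfA promoter and repress it with KorA and KorB, without IncC.

I need four plasmids: empty and cassette, each with and without lacIq. I'll grow three cultures apiece without selection, plate nonselectively at 0, 20 and 40 generations, and divide XylE-positive colonies by all colonies, checking by replica plating.

Stabilization only with lacIq would suggest masking by spreading. That mechanism is inferred from little evidence, so I'll also measure copy number by qPCR.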